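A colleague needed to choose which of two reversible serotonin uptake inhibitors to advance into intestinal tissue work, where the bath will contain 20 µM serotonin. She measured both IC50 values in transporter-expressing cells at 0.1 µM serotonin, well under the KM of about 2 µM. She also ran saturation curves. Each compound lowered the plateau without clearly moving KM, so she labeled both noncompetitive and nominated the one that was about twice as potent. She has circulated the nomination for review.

The nomination should wait, because the order could reverse at 20 µM. Abundant serotonin drives the transporter into its inward-facing conformation, from which the return is slow. A compound preferring that conformation can gain around threefold in potency, enough to overturn a twofold lead. Its KM would fall too, but inhibited uptake often gives estimates too loose to show this.

Repeat both full inhibition curves side by side at 0.1, 2 and 20 µM serotonin. Keep uptake linear and use the preincubation from the saturation assays. For each compound, divide the IC50 at 0.1 µM by that at 20 µM and calculate a confidence interval. A ratio tightly centered on one supports the original label, while a ratio clearly above one reveals an uncompetitive component. Then choose using the values at 20 µM.

The likely size of this effect is known from very few compounds, and these two may behave differently, so a shared correction factor will not do. For now, describe both as “apparently noncompetitive” and note that either IC50 may fall severalfold in the tissue bath.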